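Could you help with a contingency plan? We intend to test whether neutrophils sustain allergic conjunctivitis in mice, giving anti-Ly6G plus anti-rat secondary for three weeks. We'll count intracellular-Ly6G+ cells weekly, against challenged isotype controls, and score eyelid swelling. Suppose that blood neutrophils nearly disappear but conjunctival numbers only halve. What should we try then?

Most people would suspect a bad antibody batch, but the fall in blood would rule out an inactive one.

I would ask what has been added together to make that tissue figure. A sum loses the differences among its contributors, so a drastic change in some can pass for a moderate change in all. Vision researchers face this when a neuron's summed response to flickering bars conceals the differing shapes of its inputs' receptive fields.

Your halving could mean that every kind of neutrophil fell by half, or that one kind vanished and another stayed. If swelling persisted, you could wrongly dismiss cells you had never removed.

In the mouse nose, this antibody pair can suppress Siglec-F+ neutrophils for weeks while Siglec-F− cells fall inconsistently. Not every lab finds this and it is unexplained, so treat it as a suspicion for the eye. Add surface Siglec-F now, and check whether control conjunctiva contains both populations within the Ly6G+ gate, which excludes eosinophils. If it does, report each population's absolute count and depletion every week, and interpret swelling against what was actually lost.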